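To detect exon 1-sized mutant huntingtin by direct western blot of knock-in mouse brain, the anti-polyglutamine antibody 1C2 seems the natural choice. Yet in truncated 140Q knock-ins, 1C2 misses the fragment despite its long repeat. mEM48, best known for staining aggregates, detects both the soluble fragment and the aggregates that stay in the stacking gel. The fragment may adopt a conformation that hides other epitopes, but this isn't proven, and mEM48 may simply be more sensitive.

Band size is also misleading. Alleles encoding the first 96 or 571 residues plus the repeat give the same single soluble band, because the detected protein is an N-terminal piece of roughly exon 1 length. Don't infer the truncation site from it.

1. Use mEM48, provided your allele retains its epitope just after the proline-rich region of human exon 1. A 1:50 dilution works, though stocks may differ in strength.
2. Use young mice for soluble protein, for example at two to four months. The band is still visible at nine months, but weakens in striatum as aggregates accumulate and can be gone by a year.
3. Run whole lysate sonicated in RIPA buffer on a 4-12% or 4-20% Tris-glycine gel, a combination that works for both forms.
4. Transfer to nitrocellulose, including the stacking region. PVDF can lose the fragment while longer forms stay visible.
5. Locate the band with a repeat-matched exon 1 control, such as R6/2 lysate, which gives a stronger signal. With about 140 glutamines, expect roughly 50 kDa on Tris-glycine gradients, but the band can run near 60 kDa on 12% Bis-Tris and 85-100 kDa on 3-8% Tris-acetate.

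mEM48 also detects the fragment in cortex and striatum of full-length 140Q knock-ins. Don't assume that its advantage extends to shorter repeats, independent knock-in lines or human tissue. 1C2 works comparably in tissue sections and remains an option for blotting other N-terminal fragments from full-length knock-ins. The antibodies 1B12 and 11G2, specific for the exact C-terminus of exon 1 huntingtin, also work on direct knock-in blots, though how they compare with mEM48 isn't established.

Results differ between labs, so check this on your own material. Probe duplicate lanes of young knock-in, wild-type and diluted exon 1 control lysate with mEM48 and 1C2. Accept only a band that aligns with the control and is absent from wild type, since mouse IgG heavy chain also runs near 50 kDa.

Start with mEM48 for this fragment, and never call it absent from a blank 1C2 blot alone.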